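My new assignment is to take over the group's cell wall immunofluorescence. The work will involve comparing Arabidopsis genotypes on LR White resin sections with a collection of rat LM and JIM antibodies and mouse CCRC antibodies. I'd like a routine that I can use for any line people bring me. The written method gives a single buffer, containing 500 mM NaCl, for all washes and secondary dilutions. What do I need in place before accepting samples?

One buffer would be convenient, but in these Arabidopsis resin sections the LM and JIM antibodies bind less consistently with 500 mM NaCl washes. I could end up handing someone a false phenotype while my CCRC slides looked perfect.

I'll make a second bottle containing 10 mM potassium phosphate, pH 7.2, and 100 mM NaCl for the rat antibodies' washes and secondary. It's workable for LM10, LM11, JIM5 and JIM7. CCRC slides can remain in the original.

Which antibodies suffer, and how much the change helps, are open questions, so any high-salt labeling has to earn my trust antibody by antibody. I'll take adjacent sections of known positive tissue and label about three slides at each concentration, with lots, dilutions, timing and exposure fixed. Both sets need no-primary controls, and both need repeating on another day to catch intermittent failures.

Two good buffers will mean the original can stay, and two bad ones will send me to the antibodies and tissue preparation. Wherever 100 mM gives stronger or more repeatable specific labeling, I'll switch and redo the high-salt work.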